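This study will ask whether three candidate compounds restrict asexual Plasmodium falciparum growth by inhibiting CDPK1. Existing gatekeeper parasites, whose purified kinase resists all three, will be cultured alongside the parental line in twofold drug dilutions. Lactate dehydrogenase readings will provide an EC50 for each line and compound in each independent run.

Unchanged or slightly lower EC50 values will not alone exclude CDPK1, because the mutation roughly halves enzyme activity despite normal parasite growth, confounding the comparison. We will first quantify mutant and wild-type phosphorylation of a separate substrate per unit enzyme. Assays will include two independent mutant clones, an unrelated antimalarial and measurement of CDPK1 inhibition within parasites.

Strong, specific resistance in both clones will be scored as on-target action. Compounds showing no resistance will be tested against suspected backup kinases, and those that stop growth while mutant CDPK1 stays active will proceed to off-target identification.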